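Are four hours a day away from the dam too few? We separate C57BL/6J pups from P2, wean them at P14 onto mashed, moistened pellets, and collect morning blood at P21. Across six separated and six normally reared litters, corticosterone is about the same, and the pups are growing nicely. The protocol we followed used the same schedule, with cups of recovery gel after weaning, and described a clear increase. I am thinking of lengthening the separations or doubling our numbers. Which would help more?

Possibly neither. Your result is what I would expect on moistened complete chow, and it does not mean the procedure failed. Recovery gels that are low in protein and fat and lack vitamins tend to produce lighter pups with higher corticosterone. The increase you are chasing may partly reflect malnutrition, and on chow it can vanish altogether. Here is how I would proceed.

1. Pick the food to fit the question. For separation with adequate nutrition, keep the pellets and consider measuring behavior or stress reactivity. For raised resting corticosterone, gel alone is better supported, but report it as combined separation and nutritional stress. Offering chow alongside it weakens the effect.

2. To replicate, match the product, formulation, amount, feeding window and chow access. Read the current composition sheet, since recipes change and some gels are complete diets. A workable regimen is one cup for up to four pups, or two for larger litters, replaced every two to three days.

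3. Settle humane endpoints with your veterinarian, including failure to grow. Never swap chow for recovery gel to improve growth, and log rescue chow as a treatment change.

4. Pilot each candidate food against normally reared controls, with several litters each. For 80% power at two-sided α = 0.05, you need about 16 × (SD/difference)² litters per group, using the SD of litter means. Do not enter a discounted gel effect for chow. A difference near zero calls for another diet or outcome.

5. If you want to credit daily separation itself, include unseparated pups weaned at P14 onto the same food.

6. Plot corticosterone against weight by diet and sex. Elevation only in underweight pups suggests a nutritional contribution, without proving one.

The evidence is limited to one strain at P21, and no particular nutrient has been isolated. Responses may vary by gel and sex, and complete gels, behavior and adult outcomes remain untested in this diet comparison, so rely on your pilot.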